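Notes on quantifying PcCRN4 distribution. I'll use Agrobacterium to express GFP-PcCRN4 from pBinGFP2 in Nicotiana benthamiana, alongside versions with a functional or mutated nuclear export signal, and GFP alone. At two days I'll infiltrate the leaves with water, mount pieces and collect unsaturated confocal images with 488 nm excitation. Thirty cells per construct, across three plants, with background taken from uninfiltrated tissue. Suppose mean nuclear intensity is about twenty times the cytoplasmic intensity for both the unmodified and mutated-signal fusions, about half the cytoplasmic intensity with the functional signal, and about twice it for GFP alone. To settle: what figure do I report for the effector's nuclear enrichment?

Report about 20-fold nuclear enrichment for GFP-PcCRN4, defined as the ratio of background-subtracted mean nuclear to cytoplasmic intensity. Give the spread across the three plants, with thirty cells measured in total, and list the controls beside it: about 20 for the mutated signal, 0.5 for the functional signal and 2 for GFP alone.

Could I be measuring GFP cleaved from the fusion? Free GFP gives a ratio of only 2 in this tissue, so it cannot account for 20, and any contribution from it would pull the ratio down. The functional export signal also shifts the ratio about fortyfold relative to its mutated counterpart, whereas released GFP would distribute alike in both. The fluorescence is therefore following the fusion, and cleavage does not explain the enrichment.

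The fusion is about ten times as enriched as GFP alone, which is a useful comparison, but the figure to report is the direct one: GFP-PcCRN4 fluorescence is about twenty times as intense in the nucleus as in the cytoplasm at two days.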